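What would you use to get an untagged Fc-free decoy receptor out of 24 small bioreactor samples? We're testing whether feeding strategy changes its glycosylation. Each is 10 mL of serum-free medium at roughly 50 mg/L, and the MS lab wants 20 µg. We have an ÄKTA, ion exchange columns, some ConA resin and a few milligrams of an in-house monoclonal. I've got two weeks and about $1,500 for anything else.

I'd couple your monoclonal to beads and purify all 24 samples in parallel in spin columns. Each contains about 500 µg of receptor, so you only need to process 1 to 2 mL. ConA and ion exchange both select by glycan, which could distort the differences you're testing.

Buy NHS-activated agarose, empty spin columns and 10 kDa centrifugal filters, which should fit your budget. Exchange the antibody into amine-free buffer and couple 3 mg to about 1.4 mL of resin, then quench and prewash with elution buffer. A fresh 50 µL portion per sample avoids carryover and might capture 20 to 35 µg of a 50 kDa receptor, so allow for pooling two cycles.

Mix each portion with 0.5 mL of clarified medium per cycle for two hours at 4 °C. Wash three times with PBS, elute with three 100 µL portions of 0.1 M glycine at pH 2.7, and neutralize immediately with a tenth volume of 1 M Tris at pH 8.5. Exchange into the MS lab's preferred buffer, and tell them if your medium contains Pluronic.

Spend the first few days piloting this on spare material, checking yield, purity and flow-through. Reduce the load until depletion is nearly complete, since that is your best evidence that the antibody isn't favouring certain glycoforms. If its binding depends on folding or a glycan, it may miss underglycosylated receptor and inflate occupancy, even at sites far from its epitope. Yours may not, but check the flow-through by stained gel or MS, since the same antibody would miss those forms again. If receptor persists there, compare its glycopeptides with the eluate's and report your results as describing the antibody-bound fraction. Then randomize the samples and include a pooled sample in triplicate to measure preparation variability.

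If the antibody fails or is selective, and the receptor dominates the medium, concentrate it and submit gel slices covering the entire smear. Glycopeptide analysis tolerates some host protein, whereas released glycan analysis needs cleaner material.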